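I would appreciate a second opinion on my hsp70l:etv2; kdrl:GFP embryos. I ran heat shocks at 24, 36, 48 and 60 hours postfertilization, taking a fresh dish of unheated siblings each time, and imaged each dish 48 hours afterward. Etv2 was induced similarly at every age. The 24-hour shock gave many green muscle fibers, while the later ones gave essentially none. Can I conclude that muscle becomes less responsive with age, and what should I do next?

Yes, that reading is sound. Etv2 can erase its own reporter response when the same embryos are induced repeatedly, prolonging a normally brief signal. You used a fresh dish each time, so every embryo received just one pulse. With comparable induction and equal recovery time, your result points to declining competence.

Next, give separate groups a single shock at two-hour intervals from 20 to 34 hours. Include heated siblings lacking inducible etv2, and count ectopic fibers per embryo after the same recovery period. Expect responses at roughly 22 to 30 hours.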